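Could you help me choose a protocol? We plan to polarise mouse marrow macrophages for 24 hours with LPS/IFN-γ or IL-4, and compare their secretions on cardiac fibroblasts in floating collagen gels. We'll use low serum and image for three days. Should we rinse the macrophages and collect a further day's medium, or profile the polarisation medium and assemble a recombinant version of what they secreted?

What concerns me is the interval between switching the cells on and starting to collect. Responses to a sudden stimulus often peak and subside, so a later sample understates them. Vaccine researchers face this when monkeys test negative for virus months after exposure, although their immune memory indicates that some were probably infected and brought it under control.

Your fleeting event would be the inflammatory cytokine burst. In human THP-1 macrophages, M1 cells release TNF-α, IL-1β and IL-18 during the first day, and replacing the medium largely removes them. Subsets can then give the same compaction. I can only suspect this in mouse cells, but it could persuade you that polarisation makes no difference to cardiac fibroblasts.

I would plan on your second option. First assay the 0–24 and 24–48 hour media from three independent preparations, adding IL-6, IL-12, MCP-1 and TGF-β to those cytokines. If the distinguishing factors survive the rinse, the simpler route may do. If they fade, rebuild the early concentrations in fresh medium, leaving out the polarising agents, since LPS/IFN-γ itself alters compaction. Before trusting those cocktails, add back agents incubated for a day without cells, and check that the combination matches the real early medium on your gels.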